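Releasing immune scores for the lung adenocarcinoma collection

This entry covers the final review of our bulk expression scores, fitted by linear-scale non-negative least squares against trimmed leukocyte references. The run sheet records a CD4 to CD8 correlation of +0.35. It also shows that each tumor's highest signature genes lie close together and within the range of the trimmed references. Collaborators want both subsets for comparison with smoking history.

1. Read the correlation first. At -0.3 or below, extreme tumor genes may be dominating the squared error and trading signal between subsets, which would warrant removing each tumor's top gene throughout and refitting.
2. Check the expression range. These tumors have no extreme signature genes, and the correlation is positive, so keep the gene set. Pruning would only discard information.
3. Release both scores as fitted. Label them as relative abundances, because each supports comparisons across these tumors but not between cell types.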